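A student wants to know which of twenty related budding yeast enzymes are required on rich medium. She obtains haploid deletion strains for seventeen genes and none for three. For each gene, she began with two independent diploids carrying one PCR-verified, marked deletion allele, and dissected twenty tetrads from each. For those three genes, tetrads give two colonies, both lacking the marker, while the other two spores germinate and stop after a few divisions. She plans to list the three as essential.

Question 1. When does failure to obtain a mutant give a misleading impression of essentiality?

It misleads when the intended change may never have been made. A defective construct or difficult locus then looks just like a lethal deletion, and repeating the attempt repeats the problem. If p is the essential fraction, f is the failure rate among dispensable genes, and essential genes always fail, the probability that a failure means essentiality is p / [p + (1 − p)f]. In a redundant family, p is small, so most failures can be technical. Such genes should remain undetermined until independent genetic evidence settles them.

Question 2. Could that explain her three missing strains?

No. Each deletion was already present and verified in a diploid, where the second copy supported growth. The construct therefore worked, and the locus could be modified. Meiosis then delivered the deletion to two of the four spores, with no further integration needed. She has watched cells that inherited a deletion stop dividing beside siblings that grew. There is no reason to discount this result for failed targeting or to call the genes undetermined.

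Question 3. How should she complete the analysis?

She should score the tetrads in the ordinary way. First, she tabulates viable and inviable spores for each gene, showing the two-to-two pattern. Second, she records that the survivors all lack the marker, which ties the lethality to the deleted locus. Third, she notes that both independent diploids agree, making an incidental mutation an unlikely explanation. Fourth, she describes the arrested microcolonies, which show that the spores germinated but could not sustain proliferation.

She can then report all three genes as essential on rich medium at her growth temperature, as planned, without making conditional alleles. The seventeen viable deletions are dispensable under those conditions, with any slow growth reported separately. Those genes may still matter on other media or when related genes are also deleted.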